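Less urine after a concentrated milk drink looks like better rehydration, but that reading can be wrong. Scoring retention as intake minus urine counts stool water as retained, and poorly absorbed carbohydrate increases that loss.

Likewise, a PCR signal in several thymus cell types seems to show that all make a transgene's protein. It may overstate the spread, possibly because the assay also counts RNA from the noncoding strand. The first measurement includes more than its name admits, and the second may too.

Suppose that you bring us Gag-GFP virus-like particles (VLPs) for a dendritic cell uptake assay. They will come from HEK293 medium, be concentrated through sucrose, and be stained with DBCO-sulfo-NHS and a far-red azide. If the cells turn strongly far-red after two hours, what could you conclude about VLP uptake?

Far-red fluorescence also pools every source, and so exaggerates whichever one receives the credit. Your equivalent of stool water or noncoding RNA is dye on extracellular vesicles, which sediment with VLPs. You could be reporting vesicle uptake as VLP uptake.

Despite their common origin, these particles label very unequally. Vesicles can carry almost all the dye while only about one VLP in twenty is visibly stained. Before booking the cytometer, count GFP-positive and total particles to find the vesicle fraction. Stain vesicles from matched mock-transfected cultures at the same vesicle concentration. If their dyes per particle, multiplied by that fraction, approach your preparation's average, vesicles alone can explain its brightness. Confirm by two-colour imaging, and follow Gag-GFP for claims about VLP uptake.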